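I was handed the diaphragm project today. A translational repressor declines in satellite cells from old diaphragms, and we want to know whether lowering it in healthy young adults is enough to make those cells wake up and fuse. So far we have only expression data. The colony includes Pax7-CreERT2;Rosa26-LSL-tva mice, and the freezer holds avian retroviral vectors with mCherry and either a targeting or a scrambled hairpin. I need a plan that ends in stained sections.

My first instinct is to reject these RCAS stocks because they favor dividing cells, or to damage the muscle so they take. But damage starts activation signaling within minutes, producing the very change I want to attribute to knockdown. And I may not need it, since repeated tail-vein dosing can transduce a scorable number of satellite cells in uninjured muscle.

The evidence is thin, other labs' results are mixed, and I can't assume it works in diaphragm. I'll start with a pilot, dividing mCherry+ Pax7+ cells by all Pax7+ cells, and use that fraction to choose the dose and number of sections. Then I'll run the experiment.

1. I'll induce TVA with tamoxifen and have concentrated targeting and scrambled RCASBP(A) ready.
2. Three days after tamoxifen, I'll begin three consecutive daily tail-vein injections, leaving the muscle alone. Injected mice without TVA will show background.
3. I'll give EdU during dosing, because a cell resting at harvest could have been dividing when infected.
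4. I'll examine a few animals at 72 hours. Unlabeled fibers then will support reading later red fibers as fusion.
5. Three weeks after the final dose, I'll collect the rest, fix at once, and image mCherry and laminin with Pax7 or MyoD.
6. For each mouse, I'll score the Pax7+ and MyoD+ fractions of red single cells. Across whole cross-sections, I'll also divide red fibers by red single cells. This activation index captures fused cells and helps offset uneven infection.

I expect labeled control cells to be over 95% Pax7+ and under 5% MyoD+, with some red fibers. If control MyoD is high, I'll look for unintended damage or activation. Higher MyoD and a higher index after knockdown would indicate lost quiescence, even with unchanged total Pax7 counts.

My claim will cover only labeled cells. Removing the gene throughout the pool would take a conditional knockout.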